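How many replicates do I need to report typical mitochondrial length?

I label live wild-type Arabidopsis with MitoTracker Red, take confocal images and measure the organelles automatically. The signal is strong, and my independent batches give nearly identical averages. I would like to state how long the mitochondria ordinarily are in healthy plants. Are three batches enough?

Best answer: First measure unstained plants that stably express a mitochondrial fluorescent protein, and use those as your baseline. MitoTracker Red can make Arabidopsis mitochondria look bigger and longer, and replication cannot expose a shift that every batch shares. Keep cell layer and lighting constant, find each plant's median length, and average the medians. Confirm with a differently targeted reporter, since proteins can affect shape too. The evidence is too thin to supply a correction factor, so describe your current numbers as stained lengths that may overestimate native length.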